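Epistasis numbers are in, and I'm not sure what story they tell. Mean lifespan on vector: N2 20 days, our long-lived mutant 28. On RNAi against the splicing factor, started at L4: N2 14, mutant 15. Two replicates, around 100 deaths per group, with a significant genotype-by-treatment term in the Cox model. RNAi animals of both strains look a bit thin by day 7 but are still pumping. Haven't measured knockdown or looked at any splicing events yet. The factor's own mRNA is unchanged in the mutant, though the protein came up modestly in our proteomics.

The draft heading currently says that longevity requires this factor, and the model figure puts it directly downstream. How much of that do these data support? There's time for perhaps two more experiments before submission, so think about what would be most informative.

The data support "knockdown largely suppresses the mutant's longevity", but "requires" is premature and "directly downstream" is unsupported. Extension falls from 40% to 7%, yet N2 also loses 30% of its lifespan and both strains look thin. Strong knockdown of an essential gene can hide a real strain difference, so they may simply be dying of a splicing defect that caps survival near two weeks. Neither pumping nor the Cox interaction excludes that, and the protein increase is only suggestive.

I'd first repeat the lifespans with milder knockdown, using undiluted RNAi alongside 1:4 and 1:10 dilutions in vector bacteria, with about 100 animals per group. Measure knockdown by qPCR in both strains, and include a mechanistically unrelated long-lived mutant. Losing your extension at a dose that spares N2 and the other mutant would justify "requires". If all decline together, general sickness is likelier. Should dilution prove erratic, lower the IPTG or start RNAi around day 2 of adulthood instead. The right IPTG dose varies by clone, so pilot cultures at 0.1, 0.25 and 1 mM, with matching plates and identically induced vector controls.

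Second, do RNA-seq on both strains with and without mild RNAi, using at least three replicates collected before thinning. Mutant-specific splicing changes that reverse on knockdown would support a downstream role, though not a direct one. If time is short, RT-PCR of known targets is a narrower substitute.

For now, use the suppression wording as your heading, report the N2 effect beside it, and draw the link dashed with a question mark.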